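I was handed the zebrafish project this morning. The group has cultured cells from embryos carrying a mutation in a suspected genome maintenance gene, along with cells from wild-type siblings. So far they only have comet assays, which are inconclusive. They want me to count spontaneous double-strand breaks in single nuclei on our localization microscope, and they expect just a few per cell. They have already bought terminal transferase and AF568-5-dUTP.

The usual route is a one-hour TUNEL reaction with excess natural dNTPs, but that was designed for shattered genomes, where missing many ends hardly matters. The transferase appears to be sluggish with bulky dye nucleotides and quick with natural ones. Some of my few breaks could acquire wholly unlabelled tails, and I would score them as intact DNA. My priority is therefore getting some dye onto as many ends as possible.

I will pre-extract, fix and wash the cells. Each coverslip then gets about 100 µL of reaction buffer with 50 µM dye-dUTP, just 10 µM natural dNTPs and about 4 µL of kit enzyme. It stays at 37 °C for 12 hours in a foil-wrapped box lined with wet tissue. That ratio and that wait are the parts I must not skimp on. Next morning I will wash three times with PBS and block for half an hour, leaving any EdU click chemistry and antibodies until afterwards.

I should be cautious, since this is one lab's qualitative recipe and the mechanism is an inference. It is not even clear whether 10 µM refers to each dNTP or their sum. I will begin with the sum, then vary concentration, including zero, and time on identically damaged fish cells. I want background-subtracted counts to stop rising while the no-enzyme sample stays quiet. Even then I cannot claim to see every break.

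These cells divide, so free 3′ ends at replication sites will contribute. Provided a Ku or MRE11 antibody works in fish, I will check that overlap increases after an hour of 200 ng/mL neocarzinostatin, but not after four hours of 1 mM hydroxyurea. For each nucleus I will scatter one channel's clusters randomly about 20 times and divide real overlaps by the scattered average. Chance gives 1, and untreated cells provide my baseline. Then I can compare genotypes.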